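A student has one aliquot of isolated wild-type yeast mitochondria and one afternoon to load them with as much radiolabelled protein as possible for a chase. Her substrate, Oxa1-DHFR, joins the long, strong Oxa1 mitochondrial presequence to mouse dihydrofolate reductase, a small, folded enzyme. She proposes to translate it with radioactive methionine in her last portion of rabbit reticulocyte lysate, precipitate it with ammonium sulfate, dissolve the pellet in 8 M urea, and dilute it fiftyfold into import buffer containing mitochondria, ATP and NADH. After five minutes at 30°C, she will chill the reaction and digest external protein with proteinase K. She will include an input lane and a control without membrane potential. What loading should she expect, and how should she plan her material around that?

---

The protected band she measures will be the product of how much label is translated, how much survives handling, how much fits into the reaction and what fraction then enters. Urea could speed the last step while reducing the total, so the question is whether unfolding is what limits this substrate.

With a short presequence it often is, because DHFR must open spontaneously before the import motor can grip it. A long presequence can generally span both membranes and reach matrix Hsp70 while the domain is still folded. Nothing here, such as methotrexate, locks DHFR shut, so urea probably has little to fix.

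Could the urea damage the mitochondria? Dilution leaves only 0.16 M, which they normally tolerate. Could folded DHFR survive proteinase K outside and mimic loading? It can, but the processed size and her control without potential would expose that. Neither worry changes the plan.

What happens to the precursor matters more. Precipitation loses some, and the fiftyfold dilution restricts the dissolved pellet to 2% of the reaction, although a very concentrated pellet could compensate. Urea also denatures the lysate proteins accompanying it. I know as background that reticulocyte lysate supplies chaperones and cofactors that keep precursors competent and help deliver them to receptors. Part of this presequence's strength may depend on those partners, and added ATP and NADH would not replace them. That dependence is a risk rather than an established fact here, but her controls would reveal poor loading only after everything was spent.

I therefore expect the urea route to load no better than untreated lysate, and quite possibly several times worse. I am moderately confident of the direction and could not defend an exact percentage.

She should skip the precipitation and urea, and first import a few percent of the fresh translation into a small portion of mitochondria, sampling at five and fifteen minutes. She can then load the remainder directly for the better time, sizing the chase from the mature, protected signal she actually obtained.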